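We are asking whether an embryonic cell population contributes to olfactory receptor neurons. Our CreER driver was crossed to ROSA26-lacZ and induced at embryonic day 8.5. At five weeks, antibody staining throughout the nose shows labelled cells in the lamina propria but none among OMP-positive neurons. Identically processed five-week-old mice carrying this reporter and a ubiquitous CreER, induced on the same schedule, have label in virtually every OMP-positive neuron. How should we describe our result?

A descendant appears only if its reporter recombines and stays detectable, so:

Labelled fraction = Cre-exposed fraction × recombination probability × detection probability.

Zero misleads when either probability is low, which is why one varies reporters as well as drivers. CAG-CAT-EGFP can label neighbours yet miss olfactory neurons with P0-Cre or Wnt1-Cre, whereas P0-Cre with ROSA26-lacZ labels some. Labs' findings differ, so check locally.

Your ubiquitous CreER mice supply that check, putting both probabilities near one for this stage, cell type and age. Report no detectable neuronal contribution from the marked population.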